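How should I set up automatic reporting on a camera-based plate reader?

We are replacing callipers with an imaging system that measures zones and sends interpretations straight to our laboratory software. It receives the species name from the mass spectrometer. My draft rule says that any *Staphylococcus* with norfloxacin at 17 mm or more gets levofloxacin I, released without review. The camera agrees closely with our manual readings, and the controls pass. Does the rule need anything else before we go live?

It needs an exception for *S. pettenkoferi*. Its typical zone is near 36 mm, while levofloxacin-resistant isolates can read 22–25 mm. Your camera would measure them accurately and release the wrong answer, because neither reader agreement nor controls test whether a cutoff fits a species.

Have this branch run before the genus rule:

1. For this species, block release at 17–29 mm and order a levofloxacin minimum inhibitory concentration (MIC).
2. Order one below 17 mm too if the drug is needed. Consider one at any diameter for bloodstream or bone treatment.
3. Using EUCAST version 15, map MICs above 1 mg/L to R, and those above 0.001 up to 1 mg/L to I. If testing is unavailable, send "not determined" with an explanation.
4. Route conflicts to a second method, with confirmed resistance taking priority.

Keep the upper limit editable, as it is unvalidated and the supporting data are scant. Export this species' zones, one per patient, plot them against MICs, and adjust the limit to the bottom of the main cluster. Your existing rule is fine for *S. aureus*.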